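An animal model is supposed to reveal whether a drug works. Dengue studies use mice without interferon receptors, and a drug acting on host cells can fail in them despite working in normal cells, possibly because it depends on interferon. More generally, a background chosen for convenience can produce a failure that is attributed to the candidate.

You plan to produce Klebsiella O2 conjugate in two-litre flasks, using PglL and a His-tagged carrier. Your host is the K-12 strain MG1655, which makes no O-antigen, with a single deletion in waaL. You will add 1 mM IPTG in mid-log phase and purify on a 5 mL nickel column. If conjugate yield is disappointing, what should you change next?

Start with the component whose suitability was assumed. A standard background brings its whole genotype to the experiment, including parts irrelevant to why it was picked.

| Role | Drug test | Conjugate production |
|---|---|---|
| Background | Receptor-deficient mouse | K-12 without waaL |
| Attraction | Supports infection | Makes no O-antigen |
| Possible obstacle | Missing signalling | Retained O-antigen genes |
| False verdict | The drug is useless | Induction or purification is poor |

The mouse lacks something, whereas the bacterium carries something extra, so here the remedy is removal.

**What to know:** Residual O-antigen genes can suppress glycosylation in a waaL mutant. For PglL with O2, deleting them can give about twelve times as much conjugate sugar. The mechanism is unsettled, and some systems perform well without the deletion.

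**What to do:** Measure the glycosylated share of the carrier on an unsaturated blot. If it is low and the glycan is being made, delete wbbH through wbbL, leaving wecA, before adjusting induction or buying columns. Induce both hosts identically, and compare sugar per litre as well as conversion.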